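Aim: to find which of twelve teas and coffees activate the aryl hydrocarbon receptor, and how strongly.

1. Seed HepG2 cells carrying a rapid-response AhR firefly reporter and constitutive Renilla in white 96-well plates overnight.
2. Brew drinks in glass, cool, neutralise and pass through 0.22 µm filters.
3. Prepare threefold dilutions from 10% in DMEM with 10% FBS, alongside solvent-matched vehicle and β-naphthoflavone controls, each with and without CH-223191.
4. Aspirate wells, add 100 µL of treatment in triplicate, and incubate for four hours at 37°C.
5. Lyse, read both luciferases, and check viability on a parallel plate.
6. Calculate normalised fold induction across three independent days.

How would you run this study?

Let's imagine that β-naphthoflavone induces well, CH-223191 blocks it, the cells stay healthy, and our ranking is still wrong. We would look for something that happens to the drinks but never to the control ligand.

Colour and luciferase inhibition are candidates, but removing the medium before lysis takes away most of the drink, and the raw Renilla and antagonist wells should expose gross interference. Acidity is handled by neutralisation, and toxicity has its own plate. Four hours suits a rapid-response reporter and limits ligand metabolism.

But the fault could also be something every well shares, which a strong control overcomes and a weak drink does not. Is our vehicle really inactive? Step 4 gives every well fresh DMEM, whose tryptophan can form potent AhR agonists, and a four-hour reading is well timed to catch their effect. Dividing by that raised baseline would compress fold induction and could hide weak drinks entirely. Serum may bind some of these ligands, but we cannot assume it does so equally on all three days. Darkness would not remove agonists already present.

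Cells should tolerate four hours without nutrients, so I would rinse gently and give all treatments in 100 µL of warm PBS, with solvents matched, checking attachment before lysis. Our vehicle wells should then barely change with CH-223191. Since protein binding could reorder the drinks, I would also repeat the main comparisons in pure adult human serum and report activity separately for each fluid.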